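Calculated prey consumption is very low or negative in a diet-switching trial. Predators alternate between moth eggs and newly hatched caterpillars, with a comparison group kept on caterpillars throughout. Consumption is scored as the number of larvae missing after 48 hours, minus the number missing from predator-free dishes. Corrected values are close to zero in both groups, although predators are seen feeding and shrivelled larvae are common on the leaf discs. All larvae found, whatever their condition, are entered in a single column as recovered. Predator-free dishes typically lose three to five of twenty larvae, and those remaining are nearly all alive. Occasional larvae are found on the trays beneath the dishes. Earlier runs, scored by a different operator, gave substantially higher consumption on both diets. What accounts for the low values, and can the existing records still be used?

The low values almost certainly arise because eaten larvae are being counted as recovered. Predators that suck out their prey leave shrivelled remains, so the number missing mostly measures escape. Subtracting control losses of three to five larvae then gives about zero, or a negative value by chance or when predators kill larvae that would otherwise have escaped. The earlier operator probably counted only live larvae as recovered, which is worth confirming with them or from their sheets.

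The existing records cannot give consumption, because live and eaten larvae were pooled and no correction can separate them. Any retained dishes or sufficiently clear photographs could be rescored. Otherwise, treat consumption as unmeasured, and do not read the results as showing no diet effect. Predator survival, development and fecundity data remain usable, as do the earlier runs if their scoring is confirmed, though they should be analysed separately.

For the next run:

1. Record live, shrivelled or partly consumed, dead but intact, and missing larvae in separate columns that sum to twenty. Use a brush touch to test for life, and keep reference photographs at the bench.

2. Calculate kills as mean live larvae in concurrent controls minus live larvae in each predator dish, with carcass counts as a cross-check. Keep any negative values, since setting them to zero biases the mean.

3. Reduce escapes, as losses of 15 to 25% add considerable noise and the larvae on the trays show that the dishes leak. Use tight lids with very fine mesh vents and seal the rims with Parafilm, aiming for no more than one loss per dish.

4. If predators kill most of the larvae, offer more or replace them at 24 hours, so that depletion does not hide a diet difference.

Before restarting, score about ten predator dishes and five controls both ways. If counting only live larvae brings consumption back near the earlier values, the explanation is confirmed.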